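A cryo-electron microscopist would naturally assume that a faint diffraction signal means few motor proteins on a microtubule. But that signal comes from regular spacing, so the motors must both bind and hold still. A mutant that binds well and wobbles looks scarce. Whenever detection takes two things, lacking the second passes for lacking the first.

Now let's take that to the retina.

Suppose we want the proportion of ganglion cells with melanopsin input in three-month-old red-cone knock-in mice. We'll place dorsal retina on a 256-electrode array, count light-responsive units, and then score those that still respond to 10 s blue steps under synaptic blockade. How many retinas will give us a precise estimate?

Before calculating, look at what earns a score. Having melanopsin corresponds to binding, and firing without synaptic help corresponds to holding still. Weak melanopsin currents probably only modify firing that synapses already drive. Blockade can therefore find just a third or so of the putative cells, probably mostly the strongly responding M1 type. More retinas would tighten our error bars around an underestimate.

So add a second classifier before the drugs. Interleave ten 10 s steps each of melanopsin-high and melanopsin-low spectra, matched for both cone opsins and both saturating rods. Require greater late firing for the high spectrum, without a matching onset difference.

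The microscopist can switch to measuring motor density, but we must keep both tests, because they can find almost separate populations. Results vary between laboratories, so pilot the pair, with melanopsin knockouts to estimate false positives. Accept units passing either, and calculate your sample size from that combined count.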